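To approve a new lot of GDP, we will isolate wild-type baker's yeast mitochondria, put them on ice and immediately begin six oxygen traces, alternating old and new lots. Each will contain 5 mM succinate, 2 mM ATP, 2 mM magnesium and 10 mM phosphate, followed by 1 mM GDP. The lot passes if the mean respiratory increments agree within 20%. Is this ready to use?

Your reference average includes the very first measurement on fresh material. Anything peculiar to that position goes wholly into one group, and alternation cannot share it out.

With these mitochondria, GDP can stimulate respiration about 2.3-fold once, then about 1.25-fold for hours. The old lot would collect an increment five times the rest, making an identical new lot look nearly 60% weaker. You would reject good reagent, so amend the sequence:

1. Run one trace with the old lot, and record it outside the comparison.
2. From 15–30 minutes later, repeat with that lot until two successive increments over baseline match within normal repeatability.
3. Run your six traces in balanced order, adding more if the scatter would obscure a 20% difference.
4. End with the old lot to check that the plateau lasted.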